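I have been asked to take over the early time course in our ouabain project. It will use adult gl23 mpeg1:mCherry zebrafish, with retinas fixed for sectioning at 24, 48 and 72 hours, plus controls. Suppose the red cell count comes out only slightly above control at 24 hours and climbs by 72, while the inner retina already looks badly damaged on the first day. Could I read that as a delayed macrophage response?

I couldn't from red cells alone. Throughout this window the reporter can miss macrophage-like cells, although it labels every L-plastin⁺ leukocyte in controls. A low early count could mean few cells or unlabelled cells. The evidence is visual and gives me no size for the gap. Late expression is one possible cause, but so are downregulation, faint signal and other leukocytes, so I mustn't assume any of them.

What matters most is a count that doesn't require mCherry.

1. I will cut 5 µm cryosections and block them for 30 minutes in 20% goat serum.
2. I will apply rabbit anti-zebrafish L-plastin at 1:10,000 overnight, follow with secondary at 1:200 for one hour, and counterstain with DAPI.
3. I will count every inner-retinal nucleus surrounded by L-plastin in three or four non-adjacent sections per fish, noting mCherry separately.
4. Since thickness changes with the lesion, I will give cells per 100 µm along the base of the outer nuclear layer, and also per 1000 µm².
5. On separate sections I will use rabbit anti-zebrafish Mpx at 1:200, and H&E with 0.1% hematoxylin for five minutes and 0.5% eosin for one. I expect very few neutrophils and many vacuolated cells holding debris.

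The sampling and identity stains are workable recipes, not proven improvements, and they won't settle each cell's lineage.

If my supervisor insists on reporter counts, I will first compare the reporter-negative share of L-plastin⁺ cells in about three peak-response fish and three controls. A small, similar share permits using the reporter. If it rises with injury, I can try anti-mCherry, accepting the amplified count only if the gap closes.

If L-plastin counts are already high at 24 hours, I will reject a leukocyte delay. If they also rise late, I will report delayed leukocyte accumulation, calling the cells macrophages only as far as morphology or mfap4 supports it.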